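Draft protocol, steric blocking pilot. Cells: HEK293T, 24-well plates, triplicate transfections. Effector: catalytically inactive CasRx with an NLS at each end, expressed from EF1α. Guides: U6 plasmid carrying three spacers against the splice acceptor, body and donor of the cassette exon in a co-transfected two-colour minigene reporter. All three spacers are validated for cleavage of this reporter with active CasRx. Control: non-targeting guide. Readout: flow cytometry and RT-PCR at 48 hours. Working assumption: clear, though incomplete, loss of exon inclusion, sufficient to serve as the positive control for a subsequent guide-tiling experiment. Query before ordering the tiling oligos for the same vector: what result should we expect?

The first thing I would question is whether inactivating CasRx also stops it from processing the three-spacer array. If it did, cleavage validation would tell you little. However, the usual HEPN mutations disable target cleavage while leaving guide processing intact, because the two activities use different sites. You should still get three mature guides.

Next is location. Cleavage can succeed on RNA that has already been spliced, whereas blocking has to happen beforehand in the nucleus. The two NLSs and nuclear U6 transcription favour that, and the acceptor and donor guides sit where the spliceosome needs access. The exon body guide is less predictable, since it could cover an enhancer or a silencer, but occupying both splice sites should push the net effect towards skipping.

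Could the bound protein alter the readout in another way? Remaining on exon-containing mRNA might reduce its export or translation and exaggerate the colour shift. Your RT-PCR measures the isoforms directly, so it should expose a change that is only in fluorescence. Collateral RNA degradation requires the nuclease activity you have removed. Stable fluorescent protein made before blocking begins could soften the flow result, but co-transfection limits the reporter's head start, and 48 hours is a reasonable interval in HEK293T cells.

None of these gives me a good reason to doubt your assumption. I expect, with fairly high confidence, a clear but incomplete fall in exon inclusion relative to the non-targeting guide, visible by RT-PCR and as a matching shift in the colour ratio. The magnitude will depend on the reporter, and individual tiling guides may well do less than three acting together. Go ahead with the pilot as drafted and order the oligos for the same vector.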